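I could easily have read glutamate and GABA markers in sorted Pitx3-eGFP cells as properties of dopamine neurons alone. But this mouse reporter also marks neurons lacking dopamine machinery, and isolation from adult midbrain enriches them, probably because classical dopamine neurons survive badly. Selecting on one label pools everyone who carries it.

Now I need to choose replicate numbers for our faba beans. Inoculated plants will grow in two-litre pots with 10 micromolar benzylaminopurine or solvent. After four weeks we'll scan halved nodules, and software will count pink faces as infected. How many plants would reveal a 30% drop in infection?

Here too one signal admits objects to a category, in conditions where its other carriers haven't been catalogued. Any that exist will pad the result, however often I replicate. The colour threshold is my sorting gate, and pseudonodules could be my unwanted neurons, shrinking the very drop I'm trying to detect.

On chickpea, mature cytokinin-induced pseudonodules can be pink and peripherally vascularised yet free of rhizobia, so colour can't certify infection. Faba bean may or may not behave that way.

I'll run a pilot first, crossing inoculation with hormone treatment. After scanning, I'll section pink and pale structures centrally and stain with 0.05% toluidine blue, pH 4.4, looking for large central cells with dark purple contents. I'll calculate replication from the variation in those confirmed counts, and keep the scanner only if its calls match.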